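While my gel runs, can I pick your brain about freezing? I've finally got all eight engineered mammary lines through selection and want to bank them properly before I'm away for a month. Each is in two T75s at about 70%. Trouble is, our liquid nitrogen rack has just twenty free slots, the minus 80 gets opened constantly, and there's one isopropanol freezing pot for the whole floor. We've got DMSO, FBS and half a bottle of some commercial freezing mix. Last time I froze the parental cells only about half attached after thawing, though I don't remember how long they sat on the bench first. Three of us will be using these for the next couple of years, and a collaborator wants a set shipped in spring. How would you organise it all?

I'd put two master vials per line in nitrogen, use the other four slots for parental cells, and keep four working vials per line at minus 80. Ask a neighbouring lab or core for nitrogen space too, since minus 80 storage is fine for months but unreliable over two years.

Freeze while they're still subconfluent, saving spent medium for mycoplasma testing and pellets for STR profiling. One T75 should give three to five vials of a million cells, so harvest one per line and split the other as insurance. Use 1 mL per vial of cold 90% FBS with 10% DMSO. I'd only use the commercial mix if it's in date and proven on these cells.

A standard pot holds 18 vials, so book three overnight runs: masters first, then two working batches from the reseeded spare cells. Let it return to room temperature between runs. If it's taken, borrow a CoolCell or use a closed, thick-walled polystyrene box for the working vials. Move masters to nitrogen the next morning, and put the rest at the back of the quietest minus 80 available.

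Your poor recovery could well have come from time in warm DMSO, so label tubes first, hold harvested cells on ice, and get them into the freezer within ten minutes of adding freezing medium. Thaw quickly at 37°C, dilute into 10 mL of medium and spin at 200 g for five minutes.

Before leaving, test-thaw one working vial per line, and keep the cultures going until you see over 80% viability and good attachment the next day. If time is short, ask a colleague to do this.

When you're back, expand a working vial of each to supply the three of you, replenishing about every six months, recording passages and replacing any master you use. Make the collaborator's set then too. Start the transfer agreement early, ship on a Monday on plenty of dry ice, and hold duplicates until they confirm recovery.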